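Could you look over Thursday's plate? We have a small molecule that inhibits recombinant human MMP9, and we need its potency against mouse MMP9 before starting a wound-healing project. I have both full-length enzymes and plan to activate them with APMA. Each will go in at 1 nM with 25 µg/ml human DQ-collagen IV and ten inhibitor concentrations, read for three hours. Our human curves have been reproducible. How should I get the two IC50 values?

Move the comparison to DQ-gelatin. On human collagen IV at 1 nM enzyme, expect the human trace to rise and the mouse trace to follow the blank, even when the mouse enzyme is active. You would have no mouse signal to inhibit.

Activate both enzymes with APMA overnight at 37°C in 50 mM Tris pH 7.5, 150 mM NaCl, 10 mM calcium chloride, and 0.05% Brij-35. Read 25 µg/ml porcine DQ-gelatin for 30 minutes, starting at 0.25 nM human or 1 nM mouse enzyme. Run dilutions to find where initial rates are proportional to enzyme concentration.

Once each uninhibited signal clearly exceeds the no-enzyme blank, titrate your compound. Calculate percent inhibition as 100 × [1 − (inhibited − blank) / (uninhibited − blank)], and fit both IC50 values from the gelatin data.

The evidence for the mouse collagen failure is thin, so keep a few collagen wells for each enzyme. If human MMP9 cleaves that lot and mouse MMP9 cleaves only the gelatin, the pairing is at fault. If mouse MMP9 fails on gelatin too, check its activation and quality.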